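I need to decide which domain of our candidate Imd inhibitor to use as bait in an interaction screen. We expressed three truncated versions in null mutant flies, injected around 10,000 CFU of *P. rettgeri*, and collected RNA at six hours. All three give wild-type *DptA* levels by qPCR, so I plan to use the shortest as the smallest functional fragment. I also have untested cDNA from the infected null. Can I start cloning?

First measure *Attacin D* in every genotype, as 2^(−ΔΔCt) relative to infected wild type. After this challenge, Diptericins can look normal even with an inhibitor missing, so a nonfunctional fragment could appear to rescue. Accept a fragment only if the null raises *Attacin D* and the fragment lowers it again.

Avoid relying on *Defensin*. Pathway dependence varies with the stimulus, and here its additional Toll input can mask a repressor of Relish-only transcription. Results across labs are mixed, so check your readout with a *pirk* mutant.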